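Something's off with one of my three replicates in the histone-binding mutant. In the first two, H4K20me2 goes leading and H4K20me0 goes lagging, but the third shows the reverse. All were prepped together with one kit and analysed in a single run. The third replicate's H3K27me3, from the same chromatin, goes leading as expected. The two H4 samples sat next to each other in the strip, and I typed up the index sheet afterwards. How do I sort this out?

The two H4 samples in replicate three were almost certainly swapped, either in the strip or on the index sheet. A strand inversion or a real biological reversal should have flipped H3K27me3 from that chromatin too.

First compare the sheet with anything recorded at the bench, such as tube labels, index well positions or photos. Then identify the libraries by something other than partition. Correlate their unstranded coverage, normalised to input, with both marks from replicates one and two. If each clusters with the opposite mark, you have your answer, though these broad marks may separate poorly in nascent DNA. Recorded ChIP yields can help, since H4K20me2 is much more abundant and usually brings down more DNA.

If you have leftover libraries, PCR with index-specific primers will show which index is in each tube. That catches a sheet error, but not a tube swap before indexing, and resequencing won't reveal one either.

With independent evidence, correct the labels, keep the original sheet and record the change. Without it, repeat those two immunoprecipitations from spare chromatin or a fresh labelling, and leave the pair out meanwhile, stating why. Relabelling just because the result then fits would make the replicate circular. Next time, assign indices before you start and put a different sample between the two H4 tubes.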